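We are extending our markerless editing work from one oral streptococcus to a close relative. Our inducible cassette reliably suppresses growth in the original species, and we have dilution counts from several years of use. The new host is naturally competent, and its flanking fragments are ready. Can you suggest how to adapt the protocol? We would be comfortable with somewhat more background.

Plan for the possibility of no selection whatsoever. One repressor residue can cost a thousandfold in a relative while making no difference in the original host. With Xyl-S/fst-sm, for example, XylR(A7T) works in S. gordonii and XylR(A7S) essentially does not.

Establish your exact allele by sequencing, then place several variants at the intended locus in the new strain. For each, divide CFU/mL without inducer by CFU/mL with it. Keep one that reaches 1,000 and grows normally uninduced. Abandon any near one, and test another site if all fail.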